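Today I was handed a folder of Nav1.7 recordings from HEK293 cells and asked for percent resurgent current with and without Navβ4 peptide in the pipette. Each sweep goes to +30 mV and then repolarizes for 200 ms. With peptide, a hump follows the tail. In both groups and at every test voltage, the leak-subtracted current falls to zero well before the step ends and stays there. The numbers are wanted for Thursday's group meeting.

Can I simply take the largest current after the tail? That goes wrong when a sustained current grows during repolarization, as probable window current does in Nav1.9. It can then outgrow the resurgent peak or inflate a late baseline.

These sweeps return to zero and remain there, so nothing late competes with the hump. I'll take the ordinary post-tail inward maximum at each voltage, divide by that cell's peak transient current, and multiply by 100. Then I'll plot the peptide and peptide-free groups together.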